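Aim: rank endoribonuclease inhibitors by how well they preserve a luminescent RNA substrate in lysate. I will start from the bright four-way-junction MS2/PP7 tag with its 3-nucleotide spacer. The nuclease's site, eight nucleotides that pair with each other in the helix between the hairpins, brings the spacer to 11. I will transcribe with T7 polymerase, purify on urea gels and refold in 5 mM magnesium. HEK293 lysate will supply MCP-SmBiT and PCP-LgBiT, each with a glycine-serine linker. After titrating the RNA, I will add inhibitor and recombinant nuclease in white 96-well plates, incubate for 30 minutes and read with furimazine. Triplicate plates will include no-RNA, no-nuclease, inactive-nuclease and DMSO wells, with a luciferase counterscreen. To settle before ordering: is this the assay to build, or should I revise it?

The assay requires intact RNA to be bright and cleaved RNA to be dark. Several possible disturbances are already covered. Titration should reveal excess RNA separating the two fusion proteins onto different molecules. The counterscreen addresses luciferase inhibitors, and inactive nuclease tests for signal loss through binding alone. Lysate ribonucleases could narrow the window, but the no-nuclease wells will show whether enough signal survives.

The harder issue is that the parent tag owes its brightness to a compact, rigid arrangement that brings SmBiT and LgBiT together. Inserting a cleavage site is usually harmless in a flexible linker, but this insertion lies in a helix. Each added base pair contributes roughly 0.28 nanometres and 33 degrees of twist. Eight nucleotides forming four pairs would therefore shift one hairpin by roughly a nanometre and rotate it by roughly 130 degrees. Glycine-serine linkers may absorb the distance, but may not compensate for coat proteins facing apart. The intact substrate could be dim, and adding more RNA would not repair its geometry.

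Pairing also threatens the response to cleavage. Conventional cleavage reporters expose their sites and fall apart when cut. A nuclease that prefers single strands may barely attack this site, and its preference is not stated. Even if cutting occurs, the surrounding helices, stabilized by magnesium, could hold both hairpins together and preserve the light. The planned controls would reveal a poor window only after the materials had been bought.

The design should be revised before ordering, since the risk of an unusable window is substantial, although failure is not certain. What length would turn the hairpins back into line? A full turn takes about eleven pairs, and each pair uses two nucleotides, so the insertion needs to be near twenty nucleotides. Recovery may be partial, because the extra distance remains.

The planned controls could not point to this remedy. Every RNA-containing well holds the same twisted tag, and the counterscreen tests only luciferase inhibition, so darkness would look like degraded RNA or poor lysate.

Order site-containing, self-pairing insertions of 16, 18, 20 and 22 nucleotides, giving spacers of 19 to 25, and compare them with the parent at matched RNA amounts. Screen with the brightest one that also dims on digestion, confirming cleavage on a denaturing gel.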